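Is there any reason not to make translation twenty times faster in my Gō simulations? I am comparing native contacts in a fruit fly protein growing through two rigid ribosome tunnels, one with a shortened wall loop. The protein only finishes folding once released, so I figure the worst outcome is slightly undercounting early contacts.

You could overcount contacts and then credit the difference to the loop. When residues arrive before earlier ones diffuse away, they seem to bunch up and touch, regardless of when folding finishes. Evidence is sparse, and the safe speed probably depends on tunnel shape, so check both tunnels separately. For each, collect about 40 independent trajectories at your proposed speed and another 40 at a tenth of it. Overlay mean native-contact fraction against length, with uncertainties. Keep slowing until the curves agree, then compare tunnels at a speed that passes in both.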